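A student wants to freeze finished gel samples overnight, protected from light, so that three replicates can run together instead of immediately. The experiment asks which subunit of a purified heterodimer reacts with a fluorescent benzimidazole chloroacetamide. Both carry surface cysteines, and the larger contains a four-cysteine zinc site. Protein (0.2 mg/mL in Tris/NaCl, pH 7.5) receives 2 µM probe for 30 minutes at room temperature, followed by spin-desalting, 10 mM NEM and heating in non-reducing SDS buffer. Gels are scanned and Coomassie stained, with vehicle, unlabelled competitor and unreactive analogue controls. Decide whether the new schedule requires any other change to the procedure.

A frozen sample differs from one run immediately by a night in storage and one thaw, both occurring after desalting, NEM treatment and denaturation. That matters only if it can change how much fluorescence travels with each subunit.

The most serious candidate is labelling after unfolding. Heating in SDS can release the four zinc-bound cysteines, giving the larger subunit reactive thiols that were protected in the native protein. Leftover chloroacetamide could then mark that subunit misleadingly, and extra time would favour this. However, the probe starts at only 2 µM, and desalting removes most of what remains free. Even with no removal, 10 mM NEM would be in 5,000-fold excess, and maleimides react with thiols much faster than chloroacetamides do. Newly exposed cysteines will therefore be capped overwhelmingly by NEM.

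Nor can the protein exhaust the quench. For an illustrative 50 kDa heterodimer, 0.2 mg/mL is 4 µM, giving tens of micromolar cysteine, and the non-reducing buffer adds no competing thiol. NEM does hydrolyse over time, but capping takes place before and during heating, so it need not survive the night.

Loss or transfer of existing label is similarly unlikely. A chloroacetamide forms a stable thioether that does not exchange between cysteines during freezing, and darkness prevents photobleaching. Disulfide formation could shift bands on a non-reducing gel, but it requires free thiols, which have already been blocked. SDS may precipitate in the cold, though it redissolves on ordinary warming before loading, and any appreciable loss of one subunit would show in the existing Coomassie stain.

The vehicle, competitor and unreactive analogue controls pass through the same storage as the samples, so they still report background fluorescence, competition and noncovalent association. The two subunits being compared also share a tube and a lane, giving them identical handling even if the replicates spend different times in the freezer. Running those replicates together should, if anything, reduce variation from electrophoresis and scanning.

The student can freeze the finished samples and run them together as proposed, with no other change.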